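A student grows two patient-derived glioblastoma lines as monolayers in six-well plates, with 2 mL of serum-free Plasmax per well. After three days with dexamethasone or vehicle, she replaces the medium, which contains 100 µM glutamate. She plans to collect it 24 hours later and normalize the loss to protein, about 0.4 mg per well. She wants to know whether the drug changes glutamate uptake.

Question 1. What is her planned measurement likely to tell her?

It will probably tell her how much glutamate she added. Each well receives 200 nmol, and these astrocyte-like cells, using the transporter SLC1A2, can remove that within about 3 hours. They then spend roughly 21 hours with almost none. Every exhausted well would give 200 ÷ 24 ÷ 0.4, or about 21 nmol per hour per mg, however fast it emptied. That is only a lower bound, and any acceleration by dexamethasone would be invisible.

Question 2. How should she obtain rates that she can compare?

Keeping her normal density and volume, she should sample each condition and cell-free wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. She should fit just the initial linear portion, correct it for cell-free changes, and calculate uptake as fall (µM per hour) × volume (mL) ÷ protein (mg).

For practice, suppose the corrected fall is 40 µM per hour. Uptake would be 40 × 2 ÷ 0.4 = 200 nmol per hour per mg, nearly ten times the endpoint figure. Depletion would take about 100 ÷ 40 = 2.5 hours. Drug and vehicle must be compared before either runs out.

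Question 3. What should she verify before trusting the comparison?

Each fit needs several points comfortably above the detection limit, and its slope should barely change when the final point is omitted. Otherwise she needs earlier samples or more medium, and doubling the volume per cell should roughly double the time available. She should also assay glutamine, whose appearance would be consistent with conversion of some glutamate. Finally, the 3-hour estimate rests on few lines and reports from other laboratories are mixed, so she must establish the timing from her own curves. Sparse cultures and spheroids may behave differently.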